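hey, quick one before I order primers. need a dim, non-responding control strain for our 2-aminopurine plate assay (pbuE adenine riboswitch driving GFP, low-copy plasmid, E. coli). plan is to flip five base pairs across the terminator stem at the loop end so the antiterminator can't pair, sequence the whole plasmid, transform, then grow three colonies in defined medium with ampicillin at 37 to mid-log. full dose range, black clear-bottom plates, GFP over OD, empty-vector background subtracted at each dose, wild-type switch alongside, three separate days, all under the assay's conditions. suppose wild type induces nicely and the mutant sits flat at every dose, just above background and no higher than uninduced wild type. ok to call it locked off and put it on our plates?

A useful control here has to stay dim and ignore 2-aminopurine under the plate conditions. In pbuE, ligand binding stabilises the aptamer against a competing terminator, allowing transcription into GFP. The first question is therefore whether the mutation could break the terminator and leave the switch on. Swapping both partners of each pair preserves complementarity in the stem while disrupting the competing pairing. Stacking energies may shift, but a substantially weakened terminator would give bright cells, which the supposed result excludes.

A flat trace could also come from a dead reporter. Whole-plasmid sequencing addresses stray changes in the promoter, GFP and origin, while three colonies make a host mutation an unlikely explanation. A signal just above empty vector fits slight terminator readthrough. The mutation might additionally impair ligand binding or lower transcript stability, and fluorescence cannot separate those effects from forced termination. That would matter for a mechanistic claim, but any of them still gives a dim, unresponsive strain.

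The ligand is itself fluorescent, although it absorbs and emits mainly in the ultraviolet, well away from ordinary GFP settings, and empty-vector subtraction at each dose covers any spillover. It can also slow growth at high doses, but readings are normalised to density and the background strain receives the same exposure. Good induction of wild type alongside shows that the compound enters the cells and that they can still make GFP. Finally, a weak signal could conceal a tiny residual response, but one that never exceeds uninduced wild type across the full range on three days would not compromise this use.

None of these risks survives the checks already planned, so order the primers and go ahead as written. If the results come out as described, it is very likely safe to put the strain on the plates and call it locked off, in the practical sense of staying dim and uninducible under the assay's conditions.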